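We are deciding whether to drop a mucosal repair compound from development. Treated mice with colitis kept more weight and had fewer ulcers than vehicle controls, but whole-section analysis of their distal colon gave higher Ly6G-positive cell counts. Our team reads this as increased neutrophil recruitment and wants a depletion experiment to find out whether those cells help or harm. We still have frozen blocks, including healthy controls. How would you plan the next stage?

Hold both decisions until you know what was counted. Mouse distal colonocytes normally express Ly6G, unlike most proximal epithelium. A compound that prevents ulcers leaves more of these cells in place and could raise your count without recruiting any neutrophils. Subtracting healthy values cannot fix this, because the groups retain different amounts of lining.

Recut the blocks at a matched distance from the anus and stain for E-cadherin, neutrophil elastase and DAPI. Include Ly6G to locate the original signal. Mark epithelial cells first, then accept only elastase-positive, E-cadherin-negative cells as neutrophils, checking some for lobed or ring-shaped nuclei. Assess those within epithelium and crypt abscesses manually. Express each animal's total per millimetre of muscularis mucosae.

This procedure has not been formally validated, so try it first on inflamed tissue and both ends of healthy colon. The healthy samples should contain hardly any neutrophils.

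If the excess persists, a depletion experiment is reasonable. If it lies in rows of E-cadherin-positive cells, it fits epithelial preservation and gives you no reason to abandon the compound.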